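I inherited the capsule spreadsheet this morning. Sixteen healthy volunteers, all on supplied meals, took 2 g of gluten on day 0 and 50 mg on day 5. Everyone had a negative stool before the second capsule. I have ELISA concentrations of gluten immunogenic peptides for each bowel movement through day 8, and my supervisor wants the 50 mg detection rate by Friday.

Ordinarily I'd credit everything after the negative stool to 50 mg. But 2 g can reappear after days of negatives, a week or more on, at similar concentrations.

I'll time positives from both doses. The provisional windows are days 5.5–8 for 50 mg and day 0.5 to at least day 8 for 2 g. They overlap for everyone, so I'll mark those positives indeterminate, report rates counting them as hits and then misses, and explain that this design cannot isolate 50 mg. Rebound frequency is poorly known, and measuring it needs identically sampled volunteers given only 2 g.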